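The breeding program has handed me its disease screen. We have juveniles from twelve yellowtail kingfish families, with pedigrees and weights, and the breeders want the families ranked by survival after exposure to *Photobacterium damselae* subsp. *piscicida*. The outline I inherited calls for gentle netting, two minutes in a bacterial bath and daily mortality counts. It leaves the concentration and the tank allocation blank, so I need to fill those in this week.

Above all, I need to give every fish an identical way in for the bacteria: one 1–2 mm tail incision, made under anesthesia right before the bath. Otherwise I expect sparse, haphazard deaths even at 10⁷ CFU/mL, and my ranking might reflect which fish got scraped in the net. With an incision, concentration should control mortality.

I'll get the ethics amendment first. The approach rests on little evidence and a single isolate, so I'll try incised and intact spare fish at 10⁴, 10⁵, 10⁶ and 10⁷ CFU/mL in duplicate tanks. I want a rising curve and a dose that kills roughly two thirds.

Families can be tagged, left three weeks to heal, and spread evenly over all tanks after exposure. Undamaged fish seldom pick this infection up from neighbors, and mixing stops a bad tank from looking like a bad family. Fresh incisions could allow some spread, so I'll hold incised, unexposed fish both alongside them and on their own water.

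The breeders should know that this ranking may overlook inherited differences in the skin barrier.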